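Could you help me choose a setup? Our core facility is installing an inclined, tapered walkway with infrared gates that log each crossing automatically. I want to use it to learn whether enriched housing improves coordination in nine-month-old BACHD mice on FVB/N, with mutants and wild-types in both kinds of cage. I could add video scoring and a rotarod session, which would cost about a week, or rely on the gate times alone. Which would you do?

The usual approach is to export the gate times and treat lower as better, but impaired mice can post the lowest times. On a rising, narrowing beam, BACHD mice of this background and age can outrun wild-types while slipping more, and they fall sooner from the rotarod. Infrared gates will record that misleading lead just as a stopwatch would. Spend the extra week.

1. Mount a camera where it can see the paws along the whole walkway, and match each clip to its gate record.
2. Give all four groups the same training, test order and time of day.
3. Have someone unaware of genotype and housing mark pauses, slips, slides and falls.
4. Measure rotarod latency in every animal. It keeps its normal direction in fast finishers and can reveal a deficit that slip counts miss.
5. Before looking at enrichment, compare the standard-housed mutants and wild-types with two-sided tests. This matters most, because labs get different results and you need to know which way impairment moves the time on this instrument.
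6. If mutants are quicker but make more errors or fail earlier on the rod, gate time alone is misleading. If times match but errors rise, the gates are missing the deficit. If mutants are slower even after you subtract pauses, you can reasonably read time in the ordinary way.
7. Where mutants are quicker, run two separate reanalyses, one dropping trials with slides and one deducting time spent paused. A lead that disappears in the first implicates sliding. A lead that disappears in the second tells you that wild-types stop more, though not why.

Now compare the housing groups. Enriched mutants that take longer, slip less and stay on the rod longer may well have improved. Credit enrichment for a quicker crossing only when the error scores and rotarod back it up.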